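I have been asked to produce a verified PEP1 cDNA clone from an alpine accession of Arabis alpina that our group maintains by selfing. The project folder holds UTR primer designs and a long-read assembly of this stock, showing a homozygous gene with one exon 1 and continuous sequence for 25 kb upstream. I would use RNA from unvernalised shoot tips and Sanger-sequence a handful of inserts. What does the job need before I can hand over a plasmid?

PEP1 makes me think of Dor. In that accession, two copies of exon 1 lie several kilobases apart and splice onto shared downstream exons. Changing the 5′ UTR primer reverses which coding sequence is commonest among the clones, so a majority from one reaction can be the minor transcript. If this locus were unsequenced in my plants, I would run another forward primer separately and follow any disagreement back to the genome.

But I have the genomic sequence of this very stock. It reaches well beyond the distance separating the Dor copies, and it shows one first exon in a homozygous gene. There is no competing copy for a primer to select, so one pair is enough.

My steps will be these:

1. I'll match the primer designs to the assembly and confirm that they flank the whole reading frame.
2. I'll extract RNA from the shoot tips, treat it with DNase, and make oligo(dT)-primed cDNA, with a control that lacks reverse transcriptase.
3. I'll amplify with a proofreading polymerase, running that control and a water blank alongside.
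4. I'll check the product on a gel, purify the band of the expected size, and ligate it into a blunt-end vector.
5. After transformation, I'll screen colonies for inserts and prepare plasmid from about six.
6. I'll sequence each insert from both ends, covering everything from the start codon to the stop codon.
7. I'll align the reads with the assembly. A substitution confined to one clone is most likely a copying error, and any retained intron or skipped exon will show against the gene model. I'll set those clones aside.

I'll then choose a fully spliced clone that matches the genomic exons base for base, freeze a glycerol stock, and hand over the plasmid with its traces.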